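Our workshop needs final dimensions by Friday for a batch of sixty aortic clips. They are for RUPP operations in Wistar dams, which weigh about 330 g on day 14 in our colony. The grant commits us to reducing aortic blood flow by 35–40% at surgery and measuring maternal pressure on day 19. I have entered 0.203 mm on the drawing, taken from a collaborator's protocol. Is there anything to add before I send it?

Hold the full batch and request a few clips each at 0.38, 0.43 and 0.48 mm. The gap on your drawing is nearly occlusive, so expect an immediate aortic flow loss of at least 85% or so. Protocols often attach "40%" to it, but figures for pressure or later tissue perfusion cannot size a clip for flow at surgery.

Try 0.43 mm first. It is an approximate value from older calibrations, so test it in dams of your own weight range. Position a transit-time probe on the infrarenal aorta, beyond the clip site and before the bifurcation. With anesthesia stable, log ten minutes unclipped and five minutes clipped. The percentage lost in each dam is 100 × (1 − flow after / flow before).

Enlarge the gap if you overshoot 35–40% and reduce it if you fall short. Flow can change steeply, so move gradually. Then order the batch in that exact size and design.

Record hindlimb function and fetal survival, and treat day 19 hypertension as something still to be demonstrated with this milder restriction.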